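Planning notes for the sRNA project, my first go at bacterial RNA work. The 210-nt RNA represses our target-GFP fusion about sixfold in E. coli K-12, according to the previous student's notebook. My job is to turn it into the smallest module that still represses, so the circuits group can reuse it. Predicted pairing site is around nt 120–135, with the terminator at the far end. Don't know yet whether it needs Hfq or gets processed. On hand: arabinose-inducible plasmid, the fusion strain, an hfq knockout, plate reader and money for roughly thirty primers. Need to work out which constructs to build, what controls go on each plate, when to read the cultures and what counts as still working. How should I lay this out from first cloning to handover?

I'll reproduce the sixfold repression first, then trim from the 5′ end, keeping the pairing site and native terminator. My best guess for the module is roughly nt 110–210.

1. In weeks 1 and 2, I'll clone the full-length RNA at the promoter's transcription start, since extra vector sequence can alter folding. I'll check plasmid compatibility and whether my strain consumes arabinose.

2. To set the assay, I'll dilute three independent overnight cultures 1:100 into glucose-free medium, such as M9 with glycerol and casamino acids, with and without 0.2% arabinose. I'll read GFP and OD600 every 10 minutes at 37 °C, then compare at matched mid-log density. Inducing from the start avoids a backlog of stable GFP.

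3. Every plate gets medium blanks, cells without GFP, empty vector and full-length sRNA. Repression is background-corrected GFP/OD for empty vector divided by that for the construct. I'll count fourfold or better on three days, with normal growth, as working, provided the circuits group agrees.

4. In weeks 3 and 4, I'll use inverse PCR to make versions starting near 30, 60, 80, 100 and 115, adjusting the cuts to remove whole predicted domains. A shared vector primer keeps this to six primers. I'll test them all, even if several in a row fail, because the remnant of a dispensable structure may mispair with the core, and a deeper cut can restore repression. The shortest version that reproducibly works sets my provisional boundary.

5. Alongside, I'll compare full-length and empty vector in the hfq knockout carrying the fusion. A northern probing the pairing region will reveal processing, and any stable shorter product suggests a natural boundary.

6. In weeks 5 and 6, about ten primers go on finer trimming and internal deletions, sparing the terminal U tract and likely Hfq sites. Four more go on a pairing-site mutation and compensatory target change. If short versions are unstable, I'll graft the pairing region onto a MicC scaffold.

7. At handover, I'll supply the sequenced plasmid, glycerol stock, inactive mutant, dose response, Hfq result and protocol, plus the next longest working version as a backup.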